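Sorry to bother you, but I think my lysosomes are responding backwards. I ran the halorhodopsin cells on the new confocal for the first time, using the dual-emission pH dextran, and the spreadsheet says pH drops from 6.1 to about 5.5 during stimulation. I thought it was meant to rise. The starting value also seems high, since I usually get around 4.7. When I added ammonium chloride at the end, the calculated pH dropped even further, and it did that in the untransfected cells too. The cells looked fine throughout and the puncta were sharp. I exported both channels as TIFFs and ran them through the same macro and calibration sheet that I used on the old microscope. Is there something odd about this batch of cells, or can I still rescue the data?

Your two channels are almost certainly swapped, and the data should be recoverable. Ammonium chloride raises lysosomal pH, so an apparent drop, even in untransfected cells, points to the analysis rather than the cells. The new confocal probably exports the channels in a different order, making your macro calculate the ratio upside down. That could also explain the high starting value.

To confirm, open an original file and check the emission band for each channel against what the macro assumes. Then look at the raw intensities before and after ammonium chloride. With LysoSensor Yellow/Blue, blue should rise relative to yellow, and with a fluorescein and rhodamine dextran, green should rise relative to red. Correct the assignment and rerun from the images. If the order turns out to be right, check whether the sheet expects the opposite ratio, and whether the TIFF export rescaled each image. Working from the native files through Bio-Formats avoids that rescaling.

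You also need a new calibration, because the old curve doesn't transfer between microscopes. Using exactly the same laser powers, gains and emission windows as in your experiment, image loaded cells in high-potassium buffers at five or six values from pH 4.0 to 7.0. Include about 10 µM each of nigericin and monensin, allow five to ten minutes per buffer, and subtract background from each channel before taking the ratio.

You can reasonably apply that curve to the existing images if the settings match and neither channel was saturated. A baseline back near 4.7 and a clear rise with ammonium chloride would confirm the fix. If you can't reproduce the settings, report the change in ratio relative to baseline instead of absolute pH.

Once corrected, your stimulation response should be a rise, as you expected. Just check that it is absent from the illuminated untransfected cells, which rules out bleaching.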